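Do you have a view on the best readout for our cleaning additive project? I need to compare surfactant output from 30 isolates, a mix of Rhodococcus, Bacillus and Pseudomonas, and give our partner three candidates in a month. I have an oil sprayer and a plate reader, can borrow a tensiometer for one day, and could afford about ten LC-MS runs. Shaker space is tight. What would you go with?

I'd choose on critical micelle dilution, meaning how far a broth can be diluted before its surface tension rises. It compares useful output across different surfactant chemistries, whereas spray halos depend on diffusion and LC-MS needs standards for each class.

Use the sprayer in week one to cut 30 isolates to nine without needing the shaker. Spray in a biosafety cabinet and rank within each genus. Keep two Rhodococcus even if their halos are poor, since their surfactants are often cell bound and induced by alkanes. Exclude likely P. aeruginosa and B. cereus now.

Next, grow two successive batches of 25 mL cultures in mineral medium with 2% carbon source: three days on glucose for Bacillus, four on glycerol for Pseudomonas, and seven on hexadecane for Rhodococcus. Freeze the supernatants, plus whole Rhodococcus broth with the residual oil removed.

On tensiometer day, measure each undiluted, tenfold and hundredfold diluted. That makes about 60 readings with medium blanks, so add intermediate dilutions only for close contenders. Look for values below about 35 mN/m that survive dilution. If the loan falls through, use oil spreading on the same series.

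Spend the LC-MS runs identifying products from the top four or five, and pick the three that best clean greased coupons at your partner's working pH and temperature.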